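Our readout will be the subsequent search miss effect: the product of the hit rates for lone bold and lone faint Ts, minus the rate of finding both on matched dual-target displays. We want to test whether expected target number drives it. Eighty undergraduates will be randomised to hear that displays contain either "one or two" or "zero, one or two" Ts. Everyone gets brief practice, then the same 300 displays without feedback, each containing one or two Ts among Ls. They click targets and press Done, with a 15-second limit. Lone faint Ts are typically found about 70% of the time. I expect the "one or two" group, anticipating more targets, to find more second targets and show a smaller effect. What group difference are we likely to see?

I need to follow the instruction through both terms of the score, starting with finding both targets. If participants treat the stated options as equally likely, they expect 1.5 targets in one group and 1.0 in the other. But the search for a second T begins only after finding the first, which eliminates zero. Both groups then face the same odds of one versus two. The bold T should nearly always be found, so I expect similar rates of finding both.

The instructions do diverge when nothing has been found yet. Someone told "one or two" knows that a T remains and should keep looking, while someone allowed zero can reasonably press Done. This matters mostly for lone faint Ts, where 70% leaves room to improve.

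For illustration, I'll put lone bold hits at 95% and finding both at 55%. With lone faint hits at 70%, the effect is 0.95 × 0.70 − 0.55, or 11.5 points. If guaranteed presence lifts faint hits to 80%, it becomes 21 points, with no change in second-target detection.

Could 300 trials erase the difference? Without feedback, a missed lone T looks like an empty display, so missing about three in ten faint ones should sustain the belief in zeros. The 15-second limit could shrink the gap if people routinely time out, but would not reverse it. Participants might also read "two" as rarer among three options, which would favour the predicted direction, but the zero option gives them no clear reason to change its odds relative to "one".

I therefore expect a larger measured effect in the "one or two" group, opposite to the prediction. It should grow by about one point per point gained on lone faint Ts, plausibly several points in all, reflecting a higher baseline with little change in finding second targets.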